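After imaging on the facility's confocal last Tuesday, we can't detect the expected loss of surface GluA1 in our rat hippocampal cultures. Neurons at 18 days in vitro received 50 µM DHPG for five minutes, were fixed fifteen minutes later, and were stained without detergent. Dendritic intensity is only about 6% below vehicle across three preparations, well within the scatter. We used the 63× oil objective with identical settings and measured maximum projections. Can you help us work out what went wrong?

My first suspect is the staining, because formaldehyde partly permeabilises neurons even without detergent, so internalised GluA1 may still be counted. Test a spare coverslip with anti-MAP2 and no detergent. Stained dendrites mean leaky membranes, so fix for just five minutes in methanol-free 4% paraformaldehyde with sucrose, or label live at 4 to 10°C after the chase. Confirm that your antibody recognises the extracellular N-terminus.

Measurement could also hide the loss. Check Tuesday's files for saturation, then reanalyse background-subtracted sum projections blind, counting puncta as well as intensity.

Otherwise, induction may be weak. Try fresh 100 µM DHPG alongside 20 µM NMDA for three minutes. If only NMDA works, the problem lies with DHPG or mGlu signalling.

If the loss remains small, switch to antibody feeding, which detects internalised receptors against a low background.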